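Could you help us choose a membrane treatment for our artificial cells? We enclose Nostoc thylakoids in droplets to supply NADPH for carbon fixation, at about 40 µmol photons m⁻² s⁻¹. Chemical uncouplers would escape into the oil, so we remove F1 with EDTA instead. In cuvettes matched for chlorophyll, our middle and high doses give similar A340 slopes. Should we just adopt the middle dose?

Those slopes cannot choose the dose yet. EDTA detaches phycobilisomes as well as F1, so stronger treatment eases proton backpressure while leaving fewer antennae to catch your limited light. Matching chlorophyll hides this because phycobilisomes contain none. Returning them may turn a modest gain into a roughly twofold one.

1. Isolate phycobilisomes from Triton-treated lysate on a sucrose gradient in 0.8 M potassium phosphate, pH 7.0.
2. Repeat your series, including zero and 10 mM EDTA, and wash twice into EDTA-free buffer containing 10 mM MgCl₂.
3. Supply every sample with antennae. Per milliliter, use 5 µg chlorophyll with phycobilisomes providing about 18 µg phycocyanin and 9 µg allophycocyanin. Leave for 20 minutes in darkness at room temperature, then spin and keep the pellet.
4. Remeasure, adding more phycobilisomes until the slopes stop climbing.
5. In cuvettes, find the dose that approaches the reconstituted zero-EDTA sample given 2 mM ADP and 5 µM FCCP.

The recipe rests on one Synechocystis strain, so blot your Nostoc membranes for F1 and phycobiliproteins to verify removal and rebinding.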